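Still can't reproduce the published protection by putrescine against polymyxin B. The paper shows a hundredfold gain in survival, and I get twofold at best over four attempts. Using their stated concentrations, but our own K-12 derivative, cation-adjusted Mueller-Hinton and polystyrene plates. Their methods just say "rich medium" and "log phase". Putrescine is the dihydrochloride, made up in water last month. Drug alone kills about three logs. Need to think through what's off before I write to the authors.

My best bet is the medium. "Rich medium" probably means LB, whereas my cation-adjusted Mueller-Hinton has added magnesium and calcium, which stabilise the outer membrane. If putrescine protects by occupying the same LPS sites, those cations could be masking most of its effect. Three logs of killing shows the drug works and leaves room to see a hundredfold rescue.

Next is the putrescine itself, especially pH. If they used free base without neutralising it, millimolar amounts would have made their medium more alkaline than my salt does. I should also check my arithmetic, because the dihydrochloride is 161 g/mol against 88, so copying a mass concentration gives me only 55% of their dose. Stock age is less likely, but making it fresh is easy.

Then come effective drug dose and timing. Polymyxin sticks to polystyrene and its killing depends on cell density, so the same nominal concentration may be a different challenge. Protection might only appear in a narrow dose range, or need pretreatment. Strain differences come last, because they are the slowest to test.

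I'll run LB and my current broth side by side in polypropylene tubes, with cells grown in each to OD600 0.3. Each gets fresh putrescine at zero, their concentration and four times that, added 30 minutes before polymyxin at half, one and two times their dose. I'll measure pH after the addition, include putrescine-only controls, and plate at zero, one and three hours, diluting immediately to limit carryover. Comparisons need to be at similar drug-only killing.

If protection appears only in LB, adding 10 mg/l magnesium and 20 mg/l calcium back will test the cation explanation. If neither medium works, I'll try matching the pH that free base would produce, then MG1655 or BW25113. After that I'll write with my results and ask for their strain, medium recipe, putrescine form, pH adjustment, cell density, plasticware and order of addition.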